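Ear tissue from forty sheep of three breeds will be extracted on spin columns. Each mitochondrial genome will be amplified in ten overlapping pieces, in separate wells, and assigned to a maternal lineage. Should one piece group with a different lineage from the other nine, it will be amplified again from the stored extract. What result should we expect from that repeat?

The protocol joins independently handled pieces and rechecks only the minority. Such a repeat reveals where that piece came from, but cannot trace pieces that it never samples.

By analogy with human mtDNA, expect the odd piece usually to change and join the rest. If it stays the same, suspect that the other nine may come from another sheep. Accepting the assembly could then give the animal the wrong lineage. The odd piece might be its only true sequence, so reproduction alone validates no genome. Amend the protocol as follows.

1. From the original extract, re-amplify the whole odd piece, with overlaps, and at least one majority piece covering lineage-specific sites.
2. Classify each separately.
3. Replace the odd piece if it now matches a confirmed majority, but resequence everything if the majority changes.
4. If two lineages persist, investigate contamination or nuclear copies.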